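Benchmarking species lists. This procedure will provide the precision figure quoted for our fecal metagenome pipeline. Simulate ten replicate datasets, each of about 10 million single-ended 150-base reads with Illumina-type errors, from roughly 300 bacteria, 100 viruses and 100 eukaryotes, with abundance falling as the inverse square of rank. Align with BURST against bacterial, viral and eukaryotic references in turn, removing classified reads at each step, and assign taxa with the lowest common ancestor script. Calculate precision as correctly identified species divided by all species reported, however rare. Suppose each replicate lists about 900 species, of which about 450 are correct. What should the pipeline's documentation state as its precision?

We have 450 divided by 900, or 50%, so let's see what produces that number. With inverse-square abundances across 500 species, the top species gets about six million reads and the rarest about 24. Yet one misassigned read is enough to list a false species.

How much error would we need? As few as 450 stray reads in ten million, or 0.0045%, could supply every false entry. Sequencing errors and closely related references can plausibly do that. The lowest common ancestor step handles ties, but not reads that best match the wrong species. So we are probably counting a tail of tiny false calls. If we simulated deeper, that tail would grow while true calls could never exceed 500, and the same pipeline would score worse. Ten replicates at one depth won't reveal this.

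We therefore shouldn't quote 50% as the pipeline's general precision. We can state: "With no abundance filter, species-list precision was about 50% and recall about 90% on simulated 500-species, inverse-square communities of 10 million reads." Alongside that, we should measure precision and recall across read thresholds and depths, and headline the values at our recommended cutoff. Filtered precision will probably be much higher, but we need the false species' read counts to say how much.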